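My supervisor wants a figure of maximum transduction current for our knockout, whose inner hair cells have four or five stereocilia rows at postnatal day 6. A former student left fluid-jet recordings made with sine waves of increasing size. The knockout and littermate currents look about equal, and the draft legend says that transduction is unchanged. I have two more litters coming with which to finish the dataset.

I cannot keep that legend yet. A five-row bundle may move so poorly that part of it is barely stimulated, and turning up the sine can tear it apart first. Either would make a larger current look ordinary.

The new litters need a different command: five cycles at 50 Hz, a 100 ms step toward the tallest row, then the same five cycles. These are trial settings, and the method has little evidence behind it. Pilot cells will tell me which drives separate rows and whether burst two should come during or after the step. Then I will fix the timing for both genotypes.

With the sine held at a safe level, I will edge the step upward from one quarter of peak drive until the second response stops increasing. The figure will show each burst's mean peak-to-peak current and the ratio of second to first. If knockout ratios exceed one only when the step is present, while littermates stay near one, the old recordings probably undercounted. My estimate will be each cell's largest reproducible current.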